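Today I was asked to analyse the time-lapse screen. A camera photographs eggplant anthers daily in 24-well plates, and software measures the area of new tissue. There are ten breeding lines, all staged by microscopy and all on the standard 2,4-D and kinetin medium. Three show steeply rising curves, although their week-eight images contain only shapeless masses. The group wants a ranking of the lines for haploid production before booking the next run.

Area won't do, since it rewards callus. Nor can I write off those three lines, because this screen shows only how they behave on one medium. Such genotypes can switch to direct embryos within a month on a different formulation. Next run, I'll give each line three replicates of 15 anthers on the standard medium and three on half-strength MS with vitamins, 1.5% sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. That recipe isn't widely validated, so I'll label embryos and callus separately and rank each line by its better embryo yield.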